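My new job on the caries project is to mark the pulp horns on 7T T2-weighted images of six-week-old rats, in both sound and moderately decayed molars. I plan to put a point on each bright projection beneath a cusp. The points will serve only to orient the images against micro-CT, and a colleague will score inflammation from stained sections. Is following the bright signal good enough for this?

Bright horns cause trouble when someone takes them as evidence of pulpitis, since young rats almost always have them even in healthy teeth. My points only say where the horns are, though, and the inflammation scores will come from tissue. All I'm assuming is that watery pulp looks bright against dentin, which holds little water. That is true of both groups.

I'll find each projection, follow it through the neighboring slices, and place my point in the slice where it is clearest. I'll use the bright signal as planned.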